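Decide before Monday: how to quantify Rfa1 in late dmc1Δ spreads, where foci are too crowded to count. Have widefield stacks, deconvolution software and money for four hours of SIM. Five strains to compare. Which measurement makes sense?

I'll measure background-subtracted, integrated Rfa1 intensity on chromatin from the widefield stacks, since that doesn't require separating foci.

- I'll sum-project raw, unsaturated stacks taken at identical settings, flat-field correct, mask on DAPI without filling holes and subtract nearby glass background.
- I'll mask out any large RPA clumps in DAPI-poor regions and score them separately, keeping those nuclei. Clumps form even in rad50S cells, which don't resect, and can vary by strain.
- I'll aim for 50 nuclei per strain in each of three cultures, stained in parallel at matched times, with time zero and ideally rad50S as baselines.
- I'll compare culture medians, with staining day as a block, and plot intensity against DAPI area to catch spreading artifacts.

This reports chromatin-bound RPA, so distinguishing more breaks from longer tracts needs a hotspot Southern. If strains differ, I'll count foci in deconvolved stacks from an earlier time point. Four hours of SIM won't cover five strains with replicates, so I'll save it for examining focus structure in the most interesting pair.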